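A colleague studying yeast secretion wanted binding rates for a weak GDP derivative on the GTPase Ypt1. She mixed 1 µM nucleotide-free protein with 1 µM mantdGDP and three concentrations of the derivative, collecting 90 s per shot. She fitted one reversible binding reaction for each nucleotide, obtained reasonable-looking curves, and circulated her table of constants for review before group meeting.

Accepted as it stands, the table could overstate how fast the derivative binds and how long it stays. Her model has only derivative release to explain an extra slow phase. Yet nucleotide-free KRas can produce one unaided, apparently because a minority of molecules must first convert from a non-binding form. Whether Ypt1 does so needs testing, and the biases are theoretical, with the residence time overstated when conversion is slower than replacement.

She should collect 90 s with probe alone, using identical protein and Mg²⁺, and fit a numerically integrated single binding step. That accounts for the hyperbolic tail expected at equal concentrations. An endpoint titration cannot substitute, since late binders still get counted.

If the single step fits, her model stands. If an additional rise remains, she should add reversible conversion between non-binding and competent Ypt1, starting at equilibrium with the competent share fitted from a guess of 75%. She should then refit the control and competition data jointly. I would approve the table once a single set of constants describes them all.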